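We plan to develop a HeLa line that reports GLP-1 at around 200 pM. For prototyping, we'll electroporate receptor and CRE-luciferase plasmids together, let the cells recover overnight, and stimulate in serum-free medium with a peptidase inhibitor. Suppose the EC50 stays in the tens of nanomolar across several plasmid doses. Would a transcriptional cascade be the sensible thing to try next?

All those prototypes would share one property: chance sets how many copies of each gene a cell gets. Turning the dose up or down slides that broad distribution along without making it uniform. Cells at its extremes probably have distorted baselines and inducibility, and a plate reader adds them in with the rest. Getting the same poor answer at several doses therefore doesn't establish that the design is at fault.

In your case the GLP-1 receptor would be the unevenly supplied part, and the risk is building a cascade to cure a weakness that the finished line would never have. Transient co-transfection can hide more than two orders of magnitude of sensitivity in an angiotensin II sensor in HEK-293T. The evidence goes no further than that receptor and host, so in HeLa it is grounds for a check, and you can't simply divide your EC50 by a hundred.

Before any cascade, measure sensitivity with the receptor stably integrated. Move it into a selectable Sleeping Beauty transposon, preferably with the reporter in another under a different marker. Select for about ten days at drug concentrations that kill your untransfected HeLa. Test the pool beside electroporated and receptor-free cells, using vehicle and 1 pM to 10 µM GLP-1 in triplicate, with matched reporter, medium and timing. If delivery was the trouble, the pool's curve should lie to the left. Check also that responses around 200 pM are graded and exceed the vehicle mean plus three standard deviations. Screen a few dozen clones if they are borderline, and start the cascade only if stable cells remain inadequate.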